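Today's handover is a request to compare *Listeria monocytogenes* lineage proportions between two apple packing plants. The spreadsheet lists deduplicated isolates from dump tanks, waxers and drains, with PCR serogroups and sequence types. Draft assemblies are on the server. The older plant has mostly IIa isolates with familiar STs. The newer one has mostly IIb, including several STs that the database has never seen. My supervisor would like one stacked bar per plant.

If I convert serogroups straight into lineages, the newer plant's bar could be wrong. ORF2819 produces the IIb call, yet it also occurs in some lineage III strains, and I cannot treat that lineage as rare in a packinghouse. Any such isolates would vanish into my lineage I segment, however good the PCR controls were.

The unfamiliar STs are therefore where my effort belongs. Established types keep their known lineages, and a new type matching a member of an established clonal complex at six loci normally follows that complex. For the remainder, I'll call core-genome MLST alleles from the assemblies and make a neighbor-joining tree from the allele differences, including references for lineages I through IV. Clear clustering will determine each assignment, even against the serogroup, which I'll retain only as a PCR pattern.

Until then, those isolates get an "unconfirmed" segment. They may all prove to be lineage I. There is no dependable general error rate that I could use to adjust the bars instead.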